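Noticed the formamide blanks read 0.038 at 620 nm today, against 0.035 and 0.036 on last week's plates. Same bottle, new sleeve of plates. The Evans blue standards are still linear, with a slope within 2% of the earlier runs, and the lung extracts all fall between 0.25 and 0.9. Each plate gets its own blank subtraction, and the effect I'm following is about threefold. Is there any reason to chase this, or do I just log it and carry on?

Log it and carry on. A shift of 0.002 to 0.003 is ordinary plate and reader variation, is only about 1% of your lowest sample, and comes out with the blank subtraction anyway. Note the new sleeve beside today's value, and look again only if the blanks keep climbing over several runs or the standard slope starts to drift.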